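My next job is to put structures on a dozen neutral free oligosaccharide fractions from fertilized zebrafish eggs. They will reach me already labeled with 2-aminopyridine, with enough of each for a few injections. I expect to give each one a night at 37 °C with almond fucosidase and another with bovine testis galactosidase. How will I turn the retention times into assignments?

An unchanged retention time does not show that a sugar is missing. In these eggs, glycans with a presumed Galβ1-4Gal cap can keep their galactose and α1-3 fucose through both digests, though how often is undetermined. So I will spend one injection per fraction on LC-MS and suspect a cap wherever hexoses outnumber the core plus one galactose per antenna. I will assign absence only after my enzymes have cleaved a capped, fucosylated reference, or another structural technique confirms it. All remaining resistant fractions will stay unresolved in my report.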